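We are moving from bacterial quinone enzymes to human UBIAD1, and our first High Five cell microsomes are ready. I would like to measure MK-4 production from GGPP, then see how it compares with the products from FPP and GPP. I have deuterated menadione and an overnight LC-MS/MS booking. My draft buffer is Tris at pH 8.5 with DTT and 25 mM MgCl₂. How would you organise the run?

Product yields from microsomal human UBIAD1 move in opposite directions as magnesium is added. MK-2 and MK-3 increase up to 30 mM, but MK-4 declines from its maximum at zero. Your 25 mM could therefore make GGPP look like a poor substrate.

Leave MgCl₂ out of the stock buffer, and spend most of the booking on five additions per donor: 0, 0.1, 1, 10 and 30 mM. Combine 100 nM donor, 100 nM labelled menadione and 5 µg protein in 1 mL of 100 mM Tris-HCl, pH 8.5, containing 1 mM DTT. Allow three hours at 37 °C, then follow with ethanol, internal standard and hexane extraction. Reserve injections for mock-infected and DTT-omitted controls.

Express the MK-4 penalty as 1 − (rate at each addition / rate at zero), and retain magnesium only where it helps. Show the donors side by side in identical buffer and at their respective best concentrations, quoting those concentrations.

Not every lab sees this pattern, so confirm it and the pH optimum in each new preparation.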